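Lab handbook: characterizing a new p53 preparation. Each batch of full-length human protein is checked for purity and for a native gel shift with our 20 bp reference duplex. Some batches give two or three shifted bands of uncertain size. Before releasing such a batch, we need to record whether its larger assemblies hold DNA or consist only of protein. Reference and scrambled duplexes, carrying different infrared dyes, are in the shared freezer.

The duplexes already carry dyes, so they can be followed through an SDS gel, which supplies the sizes that native shifts cannot. Lightly fixed p53 keeps short DNA in SDS despite glutaraldehyde's weak reactivity toward duplexes.

1. Mix 2.5 µg protein with 125 ng of each duplex in 50 µl for 15 minutes at 25°C. Competition tests specificity.
2. Fix for 20 minutes with fresh 0.025% glutaraldehyde. Excess distorts migration.
3. Add SDS buffer without boiling, because we have not established that retention survives heat.
4. Run a 4–12% MOPS gel at 4°C and 150 V for roughly 3.5 hours to separate large assemblies. Free probe may run off.
5. Scan both dyes before staining, then overlay. Dye at about 260 kDa and higher rungs identifies DNA-bearing assemblies, whereas stain also shows empty ones.
6. Compare colours in the upper rungs, since scrambled DNA also marks single tetramers.
7. Check parallel protein-only and binding-defective mutant lanes, which should give ladders without dye.

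Do not convert intensities into affinities, because the proportion of DNA retained is unknown.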